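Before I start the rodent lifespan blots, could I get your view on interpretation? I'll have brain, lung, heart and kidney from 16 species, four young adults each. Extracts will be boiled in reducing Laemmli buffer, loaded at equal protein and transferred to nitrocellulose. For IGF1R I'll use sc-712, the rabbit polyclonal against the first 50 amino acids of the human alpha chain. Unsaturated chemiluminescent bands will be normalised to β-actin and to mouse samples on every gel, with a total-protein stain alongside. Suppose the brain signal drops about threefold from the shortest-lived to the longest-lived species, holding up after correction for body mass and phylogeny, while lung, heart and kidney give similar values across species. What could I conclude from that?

Let's put the competing explanations next to that threefold drop. The first is recognition. The antibody was raised against 50 human residues, and a polyclonal may depend on only a few patches within them, so a couple of substitutions could plausibly cost severalfold in binding. But each species uses the same IGF1R sequence in all four organs, and boiling with reductant removes most differences in folding. If long-lived species bound antibody a third as well, their lung, heart and kidney signals would fall too. To stay level, all three organs would need a compensating threefold rise in receptor, which is far-fetched.

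Could those three organs be level because something has run out? As a rough estimate, 30 micrograms of extract with receptor at 10 to 100 parts per million gives 0.3 to 3 nanograms, or a few to a few tens of femtomoles per lane. Ten millilitres of antibody at 0.2 micrograms per millilitre supplies about 13 picomoles of IgG, a comfortable excess even if only part is specific. The bands are unsaturated too. Provided we are measuring a clear alpha chain band near 130 kDa, the flat results are informative.

Then we have the denominator. Actin can saturate at these loads, but the total-protein stain would expose a threefold error. Larger brains also contain more white matter, which could dilute the receptor. Yet dilution alone would require about two thirds of the protein to be extra, receptor-poor material. With comparable dissections, tens of percent is more plausible, and the body mass correction absorbs some of that.

We could therefore conclude that longer-lived rodents have less IGF1R per unit of brain protein in young adulthood, by roughly threefold across this range, with no comparable trend in the other three organs. Those organs are our best evidence against an antibody artefact. We would not yet know which brain cells account for it, whether signalling is lower, or whether it contributes to longevity.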